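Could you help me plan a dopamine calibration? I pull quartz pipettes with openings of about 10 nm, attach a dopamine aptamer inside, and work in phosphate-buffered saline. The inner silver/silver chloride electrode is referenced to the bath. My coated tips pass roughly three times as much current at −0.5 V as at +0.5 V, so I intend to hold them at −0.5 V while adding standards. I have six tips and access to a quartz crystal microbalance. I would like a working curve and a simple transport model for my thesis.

Make +0.5 V your readout. At −0.5 V, a perfectly good tip may show almost no concentration trend.

When the aptamer layer contracts, its fixed charge becomes denser and rectification strengthens, making the large current larger and the small current smaller. The tighter layer is also thought to slow ions, which reduces both currents. These effects roughly cancel at your negative bias and add at your positive bias. Expansion reverses both, raising the small current.

1. Sweep each tip in blank buffer and calculate r = log10(|I(+V)|/|I(−V)|). Your threefold ratio gives about −0.5, as expected after coating.

2. Tether the aptamer to a microbalance crystal and add dopamine. A frequency rise suggests contraction with water loss, which predicts a falling current at +0.5 V. Dopamine's charge cannot tell you the direction.

3. Keep your present tip size. Its radius is close to the layer thickness of about 5 nm, so a movement of around 1 nm matters. A 20 nm opening can lose the response.

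4. Record full sweeps in freshly prepared standards. At +0.5 V, plot (|I| − |I0|)/|I0| against concentration, where I0 is that tip's blank current. Plan for changes on the order of 10%. Begin far below the solution dissociation constant, since saturation can come early, and do not force an equilibrium isotherm through the points.

5. Model the DNA as a charged layer that ions can enter. For a thickness change from h0 to h, use charge density ρ = ρ0·h0/h and diffusivity D = D0·h/h0. Changing only the charge underpredicts the signal.

6. Check that contraction makes r more negative, that the negative branch moves little, and that a scrambled-sequence tip does not respond.

The evidence extends to only two aptamers on one pipette design, and the diffusivity rule is assumed. Expect qualitative agreement from the model, and use your sweeps to see how complete the cancellation is.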